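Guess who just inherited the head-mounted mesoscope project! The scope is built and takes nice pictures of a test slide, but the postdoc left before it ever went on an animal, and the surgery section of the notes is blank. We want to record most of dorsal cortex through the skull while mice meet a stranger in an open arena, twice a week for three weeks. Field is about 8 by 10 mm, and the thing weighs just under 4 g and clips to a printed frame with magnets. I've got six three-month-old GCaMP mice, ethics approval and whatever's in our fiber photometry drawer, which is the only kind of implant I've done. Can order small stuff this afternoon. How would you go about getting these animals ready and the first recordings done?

I'd use a clear-skull preparation, piloting one mouse first. Order NOA61 optical adhesive, a UV lamp, coverslips, clear Metabond, thin cyanoacrylate and silicone sealant, and print spare frames, covers and a dummy scope. Check focus at skull distance and magnet polarity before surgery.

Using your photometry anesthesia and analgesia, remove scalp and periosteum, but don't etch, score or chemically clear the imaging area. Cement the frame around it and let it set. Apply NOA61 and a coverslip to dry bone, remove bubbles, shield the eyes, UV-cure just until solid, and cover. Metabond or cyanoacrylate windows can work, but set on their own and can lock in blind patches. Results vary between labs, so check that vessels stay sharp across your pilot's window.

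Allow a week's recovery, then a week building dummy weight from 2 to 4 g. Counterbalance the tether, since that's heavy for mice.

Record five minutes alone, then ten with a stranger, at about 20 frames per second with synchronized behavior video and hemodynamic correction if available. Cage the stranger initially to protect the cable.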